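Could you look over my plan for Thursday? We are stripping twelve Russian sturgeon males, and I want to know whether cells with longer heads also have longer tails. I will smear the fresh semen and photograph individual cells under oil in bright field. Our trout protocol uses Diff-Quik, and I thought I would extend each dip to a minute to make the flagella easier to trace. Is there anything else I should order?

Order Spermac. Your longer Diff-Quik dips would markedly swell the heads, even though they are fixed, and still give faint tails. Very short dips spare heads but barely show tails, and eosin alone also causes swelling.

Give smears 5 minutes in Spermac fixative, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with a tap-water rinse after every stain. Air-dry before photographing. Both structures should be measurable, at sizes near electron microscopy values. Validation is limited, so inspect your first slides for rounded heads.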